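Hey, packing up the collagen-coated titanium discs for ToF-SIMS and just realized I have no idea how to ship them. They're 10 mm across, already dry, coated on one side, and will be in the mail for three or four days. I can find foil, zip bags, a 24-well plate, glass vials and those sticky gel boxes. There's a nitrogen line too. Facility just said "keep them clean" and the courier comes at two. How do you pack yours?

Use the 24-well plate, lined and wrapped with fresh foil, with nothing touching the coated faces. Skip the gel boxes, since they can transfer silicone, which ToF-SIMS picks up extremely well. Zip bags shed slip additives, so use them only outside the foil.

1. Wear powder-free nitrile gloves and handle the discs by their edges with tweezers cleaned in isopropanol and dried.
2. Line the wells with plain foil (not the nonstick kind) and put one disc in each, coated side up.
3. Crimp the foil over just the rim of each disc, leaving the liner tall enough for the lid to hold it down. Invert the closed plate with a spare disc first to check that nothing moves.
4. Lay foil over the wells, close the lid and wrap the plate twice. Keep tape and marker ink outside the wrapping.
5. Bag it, flush gently with nitrogen if the line is oil-free, and add a second bag. Ship at room temperature in a padded box.

If the discs won't stay put, stand each in a clean, narrow glass vial so only its edges touch, with foil under the cap.

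Include an uncoated disc packed the same way, if you have one, to help identify packaging contamination. Add a well map that says which side is coated.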